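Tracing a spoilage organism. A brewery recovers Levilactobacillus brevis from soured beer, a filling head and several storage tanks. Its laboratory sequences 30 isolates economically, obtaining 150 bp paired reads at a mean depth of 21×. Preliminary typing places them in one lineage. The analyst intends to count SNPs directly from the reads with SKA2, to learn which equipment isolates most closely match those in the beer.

The result depends heavily on how often a k-mer must be observed to be accepted. The default, five times, suits deep sequencing. Near 20× it can cost an alignment well over half its true SNPs, so that distinct populations appear to match.

Three losses combine. Reads of length L give k-mer coverage of no more than depth × (L−k+1)/L, or about 17 here with k=31. Any k-mer with a base under Q20 is then excluded. Finally, comparison requires the same site to pass in different isolates. Suppose the remaining counts are Poisson with mean 7. A minimum of 5 retains 83% of sites in one isolate and 68% in a pair, whereas a minimum of 3 retains 94% in a pair. Demanding presence in nearly all 30 isolates is harsher still.

The analyst should therefore proceed as follows.

1. Measure the count distribution with `ska cov` at the intended k, including the least covered samples. The model is w·Poisson(1) + (1−w)·Poisson(c), with error fraction w and true coverage c.
2. Examine the fit. The program proposes the lowest count at which the true component dominates. At low depth, the valley of the histogram offers greater sensitivity.
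3. Supply the chosen value, typically 3 at this depth, to `ska build` as `--min-count`, starting from the reads.
4. Confirm with `ska nk` that split k-mer totals approximate genome length. Deficits point to dropout, and surpluses to errors or foreign DNA.
5. Calculate distances at several thresholds, noting each pair's missing sites. An unstable match calls for more sequencing, assemblies or mapping.

Recovery should approach 90%, with false SNPs rare, although repeats and variants within (k−1)/2 bases of each other remain out of reach. These expectations derive from simulated short reads and cannot serve as correction factors. The final report should state both depth and threshold.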